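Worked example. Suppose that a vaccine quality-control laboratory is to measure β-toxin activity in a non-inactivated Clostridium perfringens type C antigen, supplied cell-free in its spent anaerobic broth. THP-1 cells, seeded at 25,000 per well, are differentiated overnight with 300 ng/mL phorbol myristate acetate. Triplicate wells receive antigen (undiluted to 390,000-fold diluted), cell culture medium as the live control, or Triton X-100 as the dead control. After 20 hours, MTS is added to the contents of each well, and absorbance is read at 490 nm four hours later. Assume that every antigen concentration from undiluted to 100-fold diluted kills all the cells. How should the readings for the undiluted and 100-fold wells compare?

If colour came only from living cells, both sets of wells would read at the Triton level. However, MTS reports reduction from any source, and here it is added without removing the antigen. Clostridial broths commonly contain cysteine or thioglycolate, and anaerobic growth leaves further reducing substances. These can convert MTS to formazan without any cells present.

Twenty hours in air will oxidise some of this material, but a visible signal needs only tens of micromolar formazan, whereas broth reductants typically start at roughly millimolar levels. A small surviving fraction would therefore matter in undiluted wells, while a hundredth of that amount should contribute little. The amber broth also absorbs somewhat at 490 nm, adding a probably smaller error in the same direction. The Triton control contains no broth and corrects for neither effect.

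The undiluted wells should therefore read higher than the 100-fold wells, which should lie near the dead control, even though killing is complete in both. The curve will show a false recovery of viability at the highest concentrations, its size depending on the broth. Cell-free wells containing each antigen dilution, incubated identically, would measure this background, and replacing the well contents with fresh medium before adding MTS would largely remove it.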